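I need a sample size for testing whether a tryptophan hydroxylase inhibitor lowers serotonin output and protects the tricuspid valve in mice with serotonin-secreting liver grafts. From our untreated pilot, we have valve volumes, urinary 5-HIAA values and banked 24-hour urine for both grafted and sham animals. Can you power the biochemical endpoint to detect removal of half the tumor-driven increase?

Ordinarily you would power on 5-HIAA, but in such mice it may hardly rise despite valve remodeling, leaving little increase to halve. First measure unconjugated serotonin and creatinine in your banked urine. Score each mouse as ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. If grafts raise the geometric mean ratio F-fold, power for a difference of ln[2F ÷ (F + 1)], using the scores' within-group standard deviation. Reports on this readout are few and conflicting, so verify that it separates your pilot groups and follows tricuspid volume.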